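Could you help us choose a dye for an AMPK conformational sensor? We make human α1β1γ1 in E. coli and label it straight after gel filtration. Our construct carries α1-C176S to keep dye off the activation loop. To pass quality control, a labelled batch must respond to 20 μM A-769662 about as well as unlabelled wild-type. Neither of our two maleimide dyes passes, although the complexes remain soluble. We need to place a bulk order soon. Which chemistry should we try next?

Most people would try a smaller dye or gentler labelling, but your construct would probably fail this test with no dye at all. Wild-type picks up substantial β1-Ser108 autophosphorylation in bacteria, which supports A-769662 binding. C176S prevents that while leaving the enzyme activatable. Support for this is still slim, so verify it before ordering.

1. Probe unlabelled wild-type and mutant for pSer108, pThr172, total α1 and total β1, using CaMKK2-treated wild-type as a positive control. The untreated pair should differ only in pSer108.
2. Assay the mutant with A-769662 plus AMP, looking for synergy as evidence of function.
3. Give both proteins CaMKK2 and MgATP, sampling until both sites reach a plateau. Check that occupancies match, preferably by mass spectrometry. This is the step that makes your quality test fair.
4. Repurify the treated mutant and divide it between your two dyes and a mock reaction.
5. Measure activation by A-769662 and by AMP separately.

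Order whichever dye best preserves the mock sample's responses. You need new chemistry only if both still impair them.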